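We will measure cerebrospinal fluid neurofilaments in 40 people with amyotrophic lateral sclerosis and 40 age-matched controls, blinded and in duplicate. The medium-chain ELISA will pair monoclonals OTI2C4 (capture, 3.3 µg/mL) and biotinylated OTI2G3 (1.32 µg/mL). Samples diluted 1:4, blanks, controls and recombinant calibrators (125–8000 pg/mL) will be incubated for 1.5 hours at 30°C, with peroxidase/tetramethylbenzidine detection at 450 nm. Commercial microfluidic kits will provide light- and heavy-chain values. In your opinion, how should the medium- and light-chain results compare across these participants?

Let's begin in the axon, where light and medium chains are built into the same filaments. When motor axons degenerate, both reach the cerebrospinal fluid. Light chain typically rises severalfold in amyotrophic lateral sclerosis and varies widely among patients, so we have a strong shared signal for the assays to follow.

What differs between our samples and calibrators? The calibrator is recombinant protein in buffer, whereas native medium chain is phosphorylated, partly fragmented and possibly associated with other subunits. Our antibodies may recognise those forms with different efficiency. The light-chain kit has its own calibration bias, and the two will not cancel in a ratio. However, a roughly constant bias changes the scale while preserving the ranking. To erase the relationship, recovery would have to vary severalfold between people, which is unlikely in a low-protein fluid diluted fourfold. Serial dilution of a few patient samples would check that they track the curve.

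Could agreement instead come from our ELISA detecting light chain? The proteins have related rod domains, but both monoclonals would have to bind the wrong protein appreciably. Nothing here suggests that, and a purified light-chain spike would test it easily.

We should also consider range. With fourfold dilution, the calibrators cover 500 to 32,000 pg/mL in the original fluid. That 64-fold span is generous beside the expected group difference. A few high patients may need further dilution, and some controls may approach the floor, without changing the overall pattern.

We should therefore expect both chains to be clearly higher in patients, probably severalfold, and strongly positively correlated across participants. The correlation should persist within patients and may be weaker among controls, whose range is narrower. We should compare ranks and fold changes, since the absolute concentrations need not match and their ratio will not directly give subunit stoichiometry.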